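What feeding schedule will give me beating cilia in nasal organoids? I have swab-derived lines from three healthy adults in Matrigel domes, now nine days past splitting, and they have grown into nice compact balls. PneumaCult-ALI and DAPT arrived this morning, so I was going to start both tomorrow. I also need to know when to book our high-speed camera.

First open their lumens with four days in Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed halfway through. Unlike lung organoids, nasal ones mostly stay solid, which probably leaves their inward-facing cilia no room, so a direct switch can give very little beating.

Once the cavities have enlarged, feed complete PneumaCult-ALI plus 10 µM DAPT every other day. Book the camera for 6–10 days after that switch. Labs report mixed results, so check the fraction of all organoids beating against a directly switched well.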